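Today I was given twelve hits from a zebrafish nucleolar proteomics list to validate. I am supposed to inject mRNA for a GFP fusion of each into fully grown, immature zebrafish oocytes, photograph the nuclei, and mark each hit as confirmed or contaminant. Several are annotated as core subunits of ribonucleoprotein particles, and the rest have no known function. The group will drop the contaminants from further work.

The word "contaminant" worries me. Whatever nucleoli these oocytes contain predate my injection, so a protein that is built into a long-lived particle might find every position filled. I could end up discarding the most permanent residents. Frog dyskerin is the warning: its fusion shows no enrichment in oocyte nucleoli although its partner Gar1 does, yet it localizes in embryos. I don't know how far that extends to fish or other complexes, so I'll check directly.

The core subunits will go into both oocytes and one-cell embryos from the outset, full length, with fibrillarin as the positive control. I'll use the smallest dose I can see well and image embryos once they have gastrulated. In intact nuclei, I'll subtract background and express nucleolar brightness as a multiple of nucleoplasmic brightness, counting about one or less as unenriched.

Any other hit that is intact and nuclear but diffuse in oocytes also gets an embryo test before I reclone it or inject more. Until then, its entry will read "unresolved".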